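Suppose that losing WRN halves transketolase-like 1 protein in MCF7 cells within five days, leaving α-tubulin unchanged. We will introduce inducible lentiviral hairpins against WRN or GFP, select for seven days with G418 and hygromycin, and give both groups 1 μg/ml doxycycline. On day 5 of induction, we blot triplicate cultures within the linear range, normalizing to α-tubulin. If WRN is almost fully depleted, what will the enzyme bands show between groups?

Let's put the timescales side by side. We have seven days of selection followed by 120 hours of induction. Hairpins typically lower their target message within a day or two, and the existing protein then disappears through turnover and division. MCF7 cells double roughly every 30 to 40 hours, so we have time for about three doublings. Could old transketolase-like 1 linger and hide the effect? It could at an early harvest, but our premise already says that the protein halves within five days, so that lag is accounted for.

Next we ask whether the inducer runs out or selection leaves too many unresponsive cells. Doxycycline at 1 μg/ml is about 2 μM, usually well above what these systems need, and normal medium changes with fresh drug will maintain it. If a fifth of our sample escaped knockdown, we would see 0.8 × 0.5 + 0.2 × 1, or 0.6 of control. But we would also retain at least a fifth of the WRN. Almost complete depletion means that escape is much smaller: with 5% unresponsive cells, our ratio moves only to about 0.53.

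Doxycycline can also slow mitochondrial translation and alter metabolism at this dose. Both groups receive it, along with the same selection, so its direct effects are shared. To erase a twofold difference it would need a strong, specific interaction with WRN loss, and we have no reason to expect one. At the blot, tubulin is unchanged and the signals are in the linear range, so half the protein gives half the normalized signal.

We should therefore see transketolase-like 1 bands about half as intense in the WRN-hairpin cultures as in the GFP-hairpin controls, at the same molecular weight and with matching α-tubulin bands. Setting the normalized control to 1.0, our triplicates should scatter around 0.5.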